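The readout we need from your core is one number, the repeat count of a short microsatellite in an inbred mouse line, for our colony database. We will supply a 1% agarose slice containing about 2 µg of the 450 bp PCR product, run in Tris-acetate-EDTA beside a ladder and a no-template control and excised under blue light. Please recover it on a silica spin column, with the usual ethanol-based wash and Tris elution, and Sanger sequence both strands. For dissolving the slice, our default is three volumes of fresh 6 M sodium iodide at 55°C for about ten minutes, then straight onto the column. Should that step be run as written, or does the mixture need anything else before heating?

I need enough clean template to read one repeat count in both directions, so I'm checking whether this dissolving step threatens recovery or the sequence.

Three volumes of 6 M sodium iodide plus the slice gives about 4.5 M, enough to dissolve 1% agarose at 55°C and drive binding to silica. The gel is in Tris-acetate, so there is no borate to hinder dissolution.

I wonder about pH, since the running buffer is slightly alkaline and silica binds best at neutral pH or below. But the buffer is diluted fourfold, and the margin is large. Recovering only 10% of 2 µg would leave 200 ng, while a 450 bp product needs roughly 10 to 20 ng per read. I don't need acetate or isopropanol to improve that yield.

Iodide can oxidise to iodine during storage, which would be my reason to add sulfite. This solution is fresh and the heating lasts ten minutes. Scattered base damage would not shift the repeat count across a whole population of templates anyway, and blue light has avoided UV damage.

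Could warm chaotrope partly melt the fragment? It might, particularly if the sequence is AT-rich, and repeats could then reanneal out of register. That would matter if I were sizing native duplexes or cloning individual molecules. Here, though, cycle sequencing denatures the template, and mispairing neither adds nor removes bases from a strand. Each strand still carries its original count.

Polymerase stutter may blur the trace beyond the repeat, but no dissolving additive would affect that. The repeat is short, an inbred line should have one allele, and the two reads check each other. Residual iodide could inhibit sequencing, but the ethanol wash is there to remove it.

I find nothing that calls for an addition. I'll run the step as written, with three volumes of fresh 6 M sodium iodide at 55°C for about ten minutes, then load the dissolved slice straight onto the column.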